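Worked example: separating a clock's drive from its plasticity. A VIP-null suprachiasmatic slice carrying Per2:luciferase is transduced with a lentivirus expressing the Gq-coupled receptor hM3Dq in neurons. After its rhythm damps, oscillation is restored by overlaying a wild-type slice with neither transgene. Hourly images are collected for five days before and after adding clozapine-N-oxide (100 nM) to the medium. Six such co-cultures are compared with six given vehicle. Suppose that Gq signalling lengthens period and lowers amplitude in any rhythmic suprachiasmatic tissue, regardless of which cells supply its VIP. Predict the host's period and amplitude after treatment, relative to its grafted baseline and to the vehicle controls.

The host's period should lengthen and its amplitude should fall, both relative to its own grafted baseline and relative to the vehicle controls. Vehicle-treated hosts should keep approximately their restored period, with only the gradual decline in amplitude usual in culture.

The reasoning starts with what each slice contributes. The graft supplies the VIP that the host lacks, allowing the host's weak, poorly synchronised cellular clocks to oscillate together again. Only the host carries the reporter, so all the recorded light is its own. Only the host carries hM3Dq, so that is also where the drug activates Gq. Once rescued, it is rhythmic suprachiasmatic tissue, and by our assumption it will respond whichever cells provide its VIP.

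One might wonder whether the drug could fail to activate the receptor in a grafted mutant slice, making the host look resistant. That would require the graft to block access, or the mutation to disable the receptor's signalling. However, clozapine-N-oxide is a small, soluble molecule that should cross a few hundred microns of tissue in roughly minutes to an hour, against five days of exposure, and 100 nM is an ordinary effective concentration for hM3Dq. The receptor's coupling to Gq, phospholipase C and calcium release does not require VIP. Nothing in this preparation gives a reason to expect failed stimulation.

To make the comparison, calculate each host's change in period and its ratio of amplitude after treatment to amplitude before. Ageing, handling and continued maturation of the graft are shared by both groups, so the vehicle cultures account for them. The assumption fixes the direction of the effects, though not their size: the six treated hosts should show more widely spaced Per2 peaks and a smaller peak-to-trough swing than the six controls.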